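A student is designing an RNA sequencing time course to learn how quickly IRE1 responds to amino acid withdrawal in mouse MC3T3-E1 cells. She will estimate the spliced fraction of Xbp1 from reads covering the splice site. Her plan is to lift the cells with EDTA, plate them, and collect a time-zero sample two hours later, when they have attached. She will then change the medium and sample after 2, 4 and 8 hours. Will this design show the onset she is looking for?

Question 1. Could splicing rise and fall in this experiment even if withdrawal did nothing?

Yes. Routine passaging causes substantial Xbp1 splicing in MC3T3-E1 cells, peaking roughly 6 hours after plating and subsiding to baseline by 24 hours. Her 4-hour sample lands on that peak, and her time-zero sample cannot be taken as unstressed.

Question 2. Would using EDTA, or subtracting fed controls, protect her?

Neither is enough. EDTA alone gives about as much splicing as trypsin, and attachment and spreading themselves drive at least part of it. Fed controls reveal the background, but subtracting them presumes that the two responses add together, and that is not established. Because the spliced fraction is capped at 1, a high background could also make the effect of withdrawal look too small.

Question 3. How should she schedule the work?

She should seed every dish at once on the same surface and wait a full day. At 24 hours she collects time zero and changes the medium, then harvests starved and fed dishes together 2, 4 and 8 hours later.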